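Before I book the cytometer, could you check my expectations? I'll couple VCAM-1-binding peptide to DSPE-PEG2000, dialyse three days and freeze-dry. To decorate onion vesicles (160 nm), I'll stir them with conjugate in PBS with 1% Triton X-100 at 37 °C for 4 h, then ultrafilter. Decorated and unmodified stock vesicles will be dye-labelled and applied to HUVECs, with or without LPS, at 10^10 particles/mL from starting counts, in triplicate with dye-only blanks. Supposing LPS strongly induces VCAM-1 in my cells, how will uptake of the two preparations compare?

Let's imagine the blanks are clean and LPS works, yet the comparison misleads us. Which step could those controls miss? Only the decorated vesicles meet Triton, and we never count them afterwards.

At 1%, Triton is roughly 60 times its critical micelle concentration. Four hours at 37 °C should dissolve most vesicles into mixed micelles. Plant membranes may leave resistant fragments, but we would need most vesicles to survive intact for the starting count to hold. Ultrafiltration won't reliably rebuild them, and it can retain detergent micelles that harm HUVECs. Peptide insertion could also alter charge or cause aggregation, but that is minor beside dissolution.

So we would be comparing intact stock vesicles with an unknown dose of debris and micelles. The decorated sample will most likely deliver less vesicle-associated signal, although dye-bearing peptide micelles could bind VCAM-1 and give an LPS-dependent increase that mimics success.

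Let's postpone the booking and insert the conjugate without detergent, at about 37–40 °C, then remove free conjugate by size exclusion. We should process unmodified vesicles identically, recheck size, count and fluorescence per particle, and dose from final counts. Only then should we expect a targeting advantage after LPS, confirmed by free-peptide competition.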